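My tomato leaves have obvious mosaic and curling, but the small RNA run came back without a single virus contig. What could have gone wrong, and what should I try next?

My best bet is that the virus was lost in the library or the analysis, although the symptoms may not be viral. I'd check in this order.

1. Look at the trimmed read lengths. You want several million reads, peaks at 21 and 24 nucleotides, and plenty of miR159 and miR166. If reads are all full length, fix the adapter trimming. If they are mostly dimers or rRNA, re-extract young symptomatic leaves with TRIzol and size-select the new library.

2. If the reads look good, suspect the assembly. Default k-mers are often too long, so try 13 to 19 in Velvet, or run VirusDetect. Search with both BLASTn and BLASTx to catch divergent viruses, and map reads directly to virus and viroid references, allowing up to two mismatches.

3. The sample may have held too little virus. Pool young leaves from several affected shoots and freeze them immediately. Some infections also yield very few viral small RNAs, possibly because the plant's silencing response is weak. That is less likely in a visibly diseased tomato, but test likely viruses by RT-PCR before ruling them out.

4. Herbicide drift or broad mites can mimic infection. Ask about spraying and compost, and inspect the shoot tips under magnification.

The quickest independent check is strip tests for tobamoviruses, cucumber mosaic virus and pepino mosaic virus, plus a begomovirus PCR on DNA. If it remains unexplained, sequence rRNA-depleted total RNA and graft onto healthy tomato to test transmission. Meanwhile, isolate the plants and disinfect tools, since tobamoviruses spread easily by touch.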